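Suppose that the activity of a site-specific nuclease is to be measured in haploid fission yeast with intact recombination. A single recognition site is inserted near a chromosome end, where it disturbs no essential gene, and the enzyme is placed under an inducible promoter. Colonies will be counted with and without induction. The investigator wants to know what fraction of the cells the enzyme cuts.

Colony loss measures cutting only where a break usually kills. Beside gal1, about 50 kb from a dispensable end, nearly every cell survives efficient I-SceI cleavage, without donor DNA or telomere seeds. Survivors lack about 20 kb inward of the cut and have joined a DUF999 repeat to another copy, an event thought to account for their survival. The rescue is established at that locus, but other ends and internal sites between repeats may behave similarly.

The simplest course is to place the target in the lys1 5′ UTR, where cutting greatly reduces survival, although roughly a quarter of cells can still form colonies.

Any other position must be tested with a known active enzyme. Measure early cutting by qPCR across the site, normalized to an uncut locus, and count colonies with and without inducer, including no-enzyme and no-site controls. Little apparent cutting calls for checking induction and repeating, since rejoined sites look uncut. If most sites are cut while plating stays near normal, change the site or readout. Use survival when counts fall sharply only with both enzyme and site.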